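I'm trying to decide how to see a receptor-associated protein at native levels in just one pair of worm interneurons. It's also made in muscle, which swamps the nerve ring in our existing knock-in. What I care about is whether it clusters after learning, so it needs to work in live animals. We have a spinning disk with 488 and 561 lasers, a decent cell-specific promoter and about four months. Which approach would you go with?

I'd use split GFP. Knock seven tandem GFP11 copies into the endogenous gene, at the site your existing tag tolerates, and express GFP1-10 from your promoter, ideally in single copy. Only your interneurons light up, and the repeats help with dim signal at 488. Add cytoplasmic mScarlet to outline the neurites at 561.

Allow six to eight weeks for strains, checking meanwhile that the promoter is silent in muscle. Tandem tags can promote aggregation, so confirm normal learning, compare naive, trained and mock-trained animals blind, and include a tag-only control at similar expression. Verify clustering with fewer repeats or, better, a single monomeric GFP or EYFP (A206K). Avoid mNeonGreen here, since it can form foci by itself in worm neuronal cell bodies, even weakly at single copy.

If the repeats perturb the protein, use a FLP-dependent monomeric GFP knock-in, which is dimmer but adds just one fluorophore. If your existing tag is GFP, degrading it in muscle with a nanobody-ZIF-1 fusion is quicker, provided other neurons don't obscure yours and worms move normally.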